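Someone testing a photoacoustic scanner would naturally assume that a dye has the same spectrum in a tube as in a cuvette. Yet indocyanine green in narrow PTFE tubing can appear as a ring, with its peak at a longer wavelength, probably because it collects and aggregates on the wall.

An aerosol chemist likewise trusts tubing and filters to deliver what enters them. But nicotine from successive heated-tobacco sticks can reach the analyser ever later and in smaller amounts, probably because accumulating condensate holds it back. In both cases the apparatus seems to keep some of what it should only contain.

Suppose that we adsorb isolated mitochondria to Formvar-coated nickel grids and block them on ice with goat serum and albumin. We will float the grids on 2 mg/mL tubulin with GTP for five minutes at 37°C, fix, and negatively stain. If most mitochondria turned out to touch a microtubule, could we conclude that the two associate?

The inference assumes that the support holds nothing by itself, although a broad surface can grip large molecules through many weak contacts. Here the film corresponds to the tubing, and microtubules to the dye or nicotine. Since we examine the surface, and not what flows past it, the error would be upward: stranded microtubules would touch mitochondria by chance and pass for partners.

The conclusion would therefore be premature. In assays of postsynaptic densities, Formvar blocked only on ice can still hold microtubules at 37°C, possibly because warming uncovers new sites. Suspect the same here. Before adding tubulin, block again for 15 minutes at 37°C in 10% goat serum with protease inhibitors at 1:100, and rinse briefly. Compare sample-free grids that are unblocked, cold-blocked and blocked at both temperatures. The first should confirm polymerization, and the last should be nearly bare. Then claim association only if mitochondria make contact more often than similarly sized, identically blocked latex beads.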